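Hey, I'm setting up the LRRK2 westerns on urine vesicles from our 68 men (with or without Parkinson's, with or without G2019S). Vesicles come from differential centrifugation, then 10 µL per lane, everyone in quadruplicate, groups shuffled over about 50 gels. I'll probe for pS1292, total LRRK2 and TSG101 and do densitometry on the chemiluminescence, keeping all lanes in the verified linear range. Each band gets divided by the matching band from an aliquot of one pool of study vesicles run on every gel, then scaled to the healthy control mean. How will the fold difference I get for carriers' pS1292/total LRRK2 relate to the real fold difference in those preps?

If your fold difference came out wrong with everything looking fine, the first suspect would be the pool, since every value depends on it and nothing checks it independently. Could a different pool give you a different group effect? Each subject's pS1292/total ratio is divided by the pool's ratio, which is the same constant for everyone. When you then divide by the healthy control mean, that constant cancels. A pool rich in carrier vesicles changes the intermediate numbers but leaves the final fold difference alone.

The cancellation would be imperfect if the pool aliquots deteriorated, or if a pool lane transferred badly, because that would shift every value on the gel. To create a group difference, though, those errors would have to fall preferentially on carriers or controls. With groups shuffled over about 50 gels and everyone run four times, they should mainly add scatter. The pool is also made of the same material as the samples, so it should blot similarly.

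The other candidate is an additive signal under the pS1292 band, which would not cancel and would pull the fold difference towards one. For example, background equal to a fifth of the control signal would turn a true fivefold difference into about 4.3-fold. That matters most for bands near the detection floor, and you are keeping every lane in the verified linear range. With ordinary local background subtraction, there is no particular reason to expect much compression.

Your measured fold difference should therefore match the real fold difference in those preps, within measurement error, whichever suitable pool you use. Loading by volume is fine because vesicle yield cancels in pS1292/total LRRK2, as do the two antibodies' different sensitivities once you normalise. The result is phosphorylation per unit LRRK2 relative to healthy controls, though it won't give the absolute fraction phosphorylated.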